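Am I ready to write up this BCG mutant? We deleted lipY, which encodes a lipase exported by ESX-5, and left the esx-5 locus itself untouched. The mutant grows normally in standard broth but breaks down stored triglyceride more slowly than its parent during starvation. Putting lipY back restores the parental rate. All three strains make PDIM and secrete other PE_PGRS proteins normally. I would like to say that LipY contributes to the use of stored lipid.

Yes, go ahead. Extra caution is needed when you knock out a core component of ESX-5. Cells normally survive that only with a leaky outer membrane, so you can end up selecting a background defect that a PDIM plate misses and ampicillin sensitivity reveals. You removed one dispensable cargo protein, and your secretion machinery still works, so your cells faced no such pressure. The standard complementation argument applies. Show the three strains together with their replicate variation, and conclude that LipY contributes to triglyceride breakdown under your starvation conditions.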